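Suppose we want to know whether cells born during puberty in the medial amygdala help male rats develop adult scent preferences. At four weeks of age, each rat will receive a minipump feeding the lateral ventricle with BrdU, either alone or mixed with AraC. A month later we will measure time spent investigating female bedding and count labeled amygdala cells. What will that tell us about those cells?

A cell enters your count only if BrdU labels it, and in rats ventricular BrdU labels few or none this far lateral. Ventricular AraC also leaves medial amygdala counts about unchanged, probably because both drugs act only near the ventricles. Normal scent preferences could therefore fool you into dismissing the cells. So inject BrdU intraperitoneally. In a few AraC and vehicle rats on your planned regimen, count the amygdala and a periventricular positive control. Run the behavioral experiment only once you have seen AraC lower the count in the amygdala itself.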